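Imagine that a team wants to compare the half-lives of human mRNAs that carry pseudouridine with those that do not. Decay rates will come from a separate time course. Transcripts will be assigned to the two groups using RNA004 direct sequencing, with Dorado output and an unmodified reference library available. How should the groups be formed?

Grouping by U-to-C errors could put modified transcripts in the unmodified group, blurring any half-life difference. A modified base need not be miscalled: on RNA004, some fully modified synthetic sites rarely are, yet Dorado detects them. Membership should therefore follow Dorado occupancy minus the unmodified library's rate. Labs disagree in their results, so check both signals at established, highly modified sites. If both fail, test a synthetic standard before defining the negative group. If mismatch is clear, treat it as corroboration. If Dorado alone succeeds, assign the groups without mismatch.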